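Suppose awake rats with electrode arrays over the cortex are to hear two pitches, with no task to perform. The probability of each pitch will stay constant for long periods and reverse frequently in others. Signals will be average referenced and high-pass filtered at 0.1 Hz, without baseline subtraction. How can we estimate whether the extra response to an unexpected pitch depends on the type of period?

Begin with what is being estimated. Each epoch contains a tone response plus noise. The mismatch response is the deviant average minus the standard average, D − S, and its dependence on context is

I = (D − S) in stable periods − (D − S) in volatile periods.

If epochs had independent noise of variance v, the variance of I would be v(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where the four counts belong to the four averages. Each is only part of the data, so I is less precise than the pooled mismatch response.

Those counts come from the labelling. Convention accepts a deviant after at least five identical tones and takes a run's sixth tone as the standard. Lowering the minimum to two recovers changes that end shorter runs. It also admits a surplus of standards with a different mix of histories, which matching on run length evens out.

This algebra cannot guarantee an improvement, because the added trials may carry a different signal. The practical advantage is known from one human paradigm, in healthy young men. There, with this preprocessing, five repetitions give a strong overall response but sometimes miss its enlargement in stable periods, whereas two with matching detect it. For rats, the procedure is therefore a comparison.

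1. Count the identical tones immediately preceding each tone.
2. Build the conventional set as described above.
3. Build a second set from all changes and repeats with a count of two or more.
4. In that set, subsample repeats until they are as numerous as changes at every count.
5. Using identical preprocessing, calculate I for each animal under each rule, then the group estimates and confidence intervals.

Present the two estimates and intervals side by side, and use them to state how far the conclusion about rats depends on labelling.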